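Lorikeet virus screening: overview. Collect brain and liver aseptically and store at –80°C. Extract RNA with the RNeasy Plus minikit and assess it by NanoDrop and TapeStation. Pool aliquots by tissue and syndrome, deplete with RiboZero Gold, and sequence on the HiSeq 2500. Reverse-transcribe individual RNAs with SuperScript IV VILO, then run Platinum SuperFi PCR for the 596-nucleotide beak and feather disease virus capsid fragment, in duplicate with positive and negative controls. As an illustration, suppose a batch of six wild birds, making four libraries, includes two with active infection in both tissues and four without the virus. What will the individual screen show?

If I imagine this screen failing with good controls, my first suspect is extraction. Beak and feather disease virus has a single-stranded DNA genome, and RNeasy Plus removes DNA, a loss that a positive control added at PCR would never reveal. But actively infected tissue makes capsid messenger RNA, which the kit retains and VILO converts into amplifiable cDNA. Any viral DNA slipping through would only add signal. A miss would need very scarce or badly degraded transcripts, which is unlikely with active infection, frozen tissue and TapeStation checks.

I also wonder about transfer between birds, since viral loads can be high and a clean PCR blank cannot exclude contamination during dissection or extraction. However, collection is aseptic, DNA removal reduces carried-over virus, and the screen uses individual RNAs, so pooling aliquots for sequencing does not mix its templates. Nothing here makes false positives likely.

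I expect the 596-base-pair product in both duplicates from the brain and liver of the two infected birds, and no product from the other four. That is two of six birds, or four of twelve tissue samples, testing positive.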